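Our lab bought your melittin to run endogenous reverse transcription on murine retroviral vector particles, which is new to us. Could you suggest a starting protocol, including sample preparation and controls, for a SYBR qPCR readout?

Start with a melittin titration on concentrated, nuclease-treated particles, since the best dose varies between preparations. Include millimolar ATP, because permeabilized MLV can make very little DNA with only dNTPs and IP6.

- Filter supernatant at 0.45 µm and treat with DNase I (20 to 50 U/mL, 10 mM MgCl2, one hour, 37°C). Pellet through 20% sucrose at 100,000 × g for two hours at 4°C, then resuspend gently in buffered saline at one hundredth of the original volume.
- Use 5 µL per 50 µL reaction containing 20 mM Tris pH 7.8, 100 mM KCl, 3 mM MgCl2, 1 mM DTT, 6.7 mM neutralized ATP, 100 µM each dNTP and 50 µM IP6 to support capsid stability. CTP can replace ATP, but GTP, UTP or extra IP6 cannot.
- Compare 0, 3, 6, 12 and 30 µg/mL melittin at 37°C, sampling at 0, 2, 6 and 16 hours.
- Include controls without dNTPs and with AZT triphosphate. Nevirapine does not inhibit MLV RT. Run one without ATP too, since the need may vary with buffer.
- Stop with 10 mM EDTA, digest with proteinase K and SDS, and column-purify the DNA.
- Amplify early (R to U5) and late (LTR to packaging region) products, with plasmid standards, no-template wells and melt curves.

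Choose the dose giving the most late product over background. High signal at time zero usually means plasmid carryover and calls for more DNase treatment. Early product without late product suggests too little ATP or damaged cores, so check the ATP, then reduce melittin or titrate IP6. Store melittin at −20°C in single-use, low-binding tubes, as it sticks to plastic.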